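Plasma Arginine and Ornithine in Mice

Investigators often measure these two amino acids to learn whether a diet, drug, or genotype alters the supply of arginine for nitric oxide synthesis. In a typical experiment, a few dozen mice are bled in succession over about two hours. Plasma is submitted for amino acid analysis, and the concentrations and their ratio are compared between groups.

Spin each EDTA tube the moment it is filled, remove the plasma, and quick-freeze it for storage at −80°C. Never let tubes accumulate untested on ice. After two hours there, even cleanly collected blood can give arginine below 20 µM and ornithine above 150 µM, most likely through continuing arginase activity. Losing four-fifths of the arginine would swamp a dietary change of about one-fifth. The effect rests on preliminary observations, and its size in a given laboratory can be checked by separating halves of the same draw immediately and after holding.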